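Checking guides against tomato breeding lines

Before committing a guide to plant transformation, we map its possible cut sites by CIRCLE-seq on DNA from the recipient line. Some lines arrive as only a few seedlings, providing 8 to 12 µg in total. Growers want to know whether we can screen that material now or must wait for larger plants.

The reads come from genomic fragments that were closed into circles and then reopened by Cas9. Most DNA is lost while making circles, and the size of that loss can depend strongly on fragmentation. Budgeting from sonication's nominal 1% recovery may therefore delay a workable experiment.

1. Choose an enzyme kit such as KAPA HyperPlus in place of the sonicator, because a few micrograms may then supply a whole reaction.
2. Remove EDTA to keep the enzymes active, and establish a 300 bp digestion on spare leaf DNA isolated by the same procedure.
3. Convert 3.5–4 µg to circles, leaving the later adapter, circularization and nuclease steps unchanged. Measure the fraction of input retained, since the benefit is poorly documented and cannot be assumed for tomato.
4. Multiply 250 ng by the reaction count, controls included, and divide by that fraction. Wait for more leaves only if this exceeds your stock.
5. Examine odd alignments after sequencing, because the enzymes can fuse neighbouring sequences from opposite strands.
6. Keep sonication for abundant samples that already yield enough, as switching has no established sensitivity advantage.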